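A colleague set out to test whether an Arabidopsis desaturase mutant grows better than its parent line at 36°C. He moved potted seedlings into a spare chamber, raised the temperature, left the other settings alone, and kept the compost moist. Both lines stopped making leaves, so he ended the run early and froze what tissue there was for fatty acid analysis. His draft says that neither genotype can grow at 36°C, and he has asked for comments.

Potted Arabidopsis needs humid air to keep growing for weeks above about 32°C. At 80% relative humidity or more, it can produce leaves for about a month at 36°C. If this chamber sat near the usual 60%, the failure establishes neither line's heat limit. Moist compost is no safeguard, probably because the leaves lose water faster than the roots deliver it. The experiment should be repeated as follows.

1. Log humidity at plant height while the chamber is hot. Use a humidifier or vented covers to reach at least 80%, and confirm that the temperature around the plants is still 36°C.
2. Start new seedlings at 17°C for seven days, with continuous light at 120–150 µmol m⁻² s⁻¹. After transfer, keep the humidity up for the whole exposure.
3. Match the controls for vapor pressure deficit, calculated in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), using °C and percent humidity. The hot treatment gives about 1.2 kPa, so controls at 17°C need roughly 40%.
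4. Track new leaves. If either line stalls again, compare humidities at 36°C before attributing it to genotype. Expect sterility, and keep seed plants in a cool chamber.
5. Take expanded rosette leaves at 25–30 days. The frozen tissue is a poor substitute, since it came from stalled plants that may not have finished acclimating.
6. Quantify fatty acid methyl esters by gas chromatography, and compute the double bond index as Σ(mol% × number of double bonds)/100. Wild type should be near 2.4 at 17°C and 1.5 at 36°C, with very little 16:3 left in the heat.

The 80% minimum derives from one laboratory, and the water stress explanation is inferred, so a small pilot should come first. The revised draft should give the measured humidity beside any temperature limit it claims.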